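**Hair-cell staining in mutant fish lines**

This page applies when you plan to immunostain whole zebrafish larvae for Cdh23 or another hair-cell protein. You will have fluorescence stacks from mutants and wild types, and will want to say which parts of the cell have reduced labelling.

1. Require wild-type signal wherever you will score, because an already blank compartment cannot show loss.
2. For cell-body Cdh23, apply biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. Conjugated secondaries show only bundles, concealing cell-body reductions.
3. For other proteins, try both methods on wild type with one primary, since hidden pools are uncertain. Check that signal drops in target-deficient and no-primary controls, because background can mimic a pool.
4. Keep the simpler stain when both show the same pools. When a specific pool requires amplification, amplify every genotype identically.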